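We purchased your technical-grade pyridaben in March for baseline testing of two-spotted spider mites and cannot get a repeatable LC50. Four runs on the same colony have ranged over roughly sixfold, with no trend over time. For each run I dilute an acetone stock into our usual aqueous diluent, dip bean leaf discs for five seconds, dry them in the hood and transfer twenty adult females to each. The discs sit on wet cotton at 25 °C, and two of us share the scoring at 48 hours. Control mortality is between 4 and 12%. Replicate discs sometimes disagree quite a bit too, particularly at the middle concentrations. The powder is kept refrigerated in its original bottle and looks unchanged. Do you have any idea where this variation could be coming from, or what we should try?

My best bet is that the pyridaben is coming out of solution when the acetone stock meets your diluent. It is practically insoluble in water, so particles can settle or stick to the container, giving different deposits between discs and runs. Degraded powder is unlikely, since that should make the LC50 drift upward.

To check, prepare your highest concentration in clear glass and shine a light through it from the side, immediately and after 30 minutes, alongside a diluent blank. Crystals, sediment or surface film point to precipitation, although fine particles can be hard to see. Check the stock for crystals too, and keep it tightly capped and dark.

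For the next run, make the serial dilutions in acetone, then add each to rapidly stirred diluent just before dipping. A reasonable starting point is a final 1% acetone and 0.02% Triton X-100 throughout, including controls. Use glass and stir between discs. If material still separates, spray the discs immediately after mixing or switch to a formulated pyridaben product. Running that product alongside is also a useful test, because consistent results with it would implicate the technical dilutions.

Scoring is the next suspect, since pyridaben leaves moribund mites that two people can judge differently, especially at middle concentrations. Agree that a mite is dead if it cannot walk one body length when prodded, then independently score the same coded discs. If you differ by more than a mite or two per disc, use one scorer. Record mites trapped in the cotton separately and exclude them consistently.

Mixed ages can add scatter too, so use females one to three days into adulthood from a synchronized cohort. Run six concentrations with four discs each, correct for control mortality, and repeat on three days. Counts of 6 to 14 dead out of 20 are normal sampling variation near the LC50, but the LC50s themselves should agree within about twofold.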